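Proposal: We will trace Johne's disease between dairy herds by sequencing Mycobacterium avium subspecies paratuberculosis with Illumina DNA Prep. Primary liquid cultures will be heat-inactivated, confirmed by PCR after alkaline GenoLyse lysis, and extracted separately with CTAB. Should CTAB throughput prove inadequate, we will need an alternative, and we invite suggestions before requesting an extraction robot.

Review: The applicants already make a second preparation, but apparently regard it as too damaged to sequence. Detection frequently survives rough treatment because it needs so little to be preserved. Microscopists can restain protease-digested brain sections and gain signal, possibly because scraps of the antibody targets remain. Here the presumed damage is strand separation by alkali, and taking it for granted could mean buying an unnecessary robot.

I would try the lysates first. With tuberculosis cultures, GenoLyse plus precipitation and bead clean-up can deliver mapping and depth comparable to CTAB. The reason is unknown, and transfer to this organism needs checking.

Take a well-grown, known positive culture, wash and DNase-treat the inactivated cells, and lyse for ten minutes at 95°C. Ethanol-precipitate the cleared lysate and clean with an equal volume of AMPure XP beads. Do not approve any reagent on yield, which is high in tuberculosis extracts made with Xpert buffer even though their libraries fail. Use a 600 bp mycobacterial PCR, which catches that failure, and then sequence alongside a matched CTAB extract.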